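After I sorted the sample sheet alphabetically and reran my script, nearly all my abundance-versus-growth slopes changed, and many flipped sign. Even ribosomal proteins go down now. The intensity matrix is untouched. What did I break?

You almost certainly broke the pairing between samples and growth rates. The script probably matches sheet rows to matrix columns by position, so each column now gets another sample's growth rate.

Match by sample ID instead. In pandas, use `meta = meta.set_index("sample_id").loc[X.columns]`, or in R, `meta <- meta[match(colnames(X), meta$sample_id), ]`, with X holding only the intensity columns. Do this before extracting growth rates or building the design matrix, and assert that the IDs are unique and in identical order.

If that doesn't restore the slopes, you may have sorted only the name column in a spreadsheet, scrambling the sheet itself. Check a few growth rates against your notebook, and if they disagree, restore the earlier version or rebuild it from your records.

Once it's fixed, ribosomal proteins should rise again, and the slopes should match the old ones exactly, provided the original order was right. Regenerate anything saved since the sort, then shuffle the sheet's rows deliberately and rerun. Nothing should change.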